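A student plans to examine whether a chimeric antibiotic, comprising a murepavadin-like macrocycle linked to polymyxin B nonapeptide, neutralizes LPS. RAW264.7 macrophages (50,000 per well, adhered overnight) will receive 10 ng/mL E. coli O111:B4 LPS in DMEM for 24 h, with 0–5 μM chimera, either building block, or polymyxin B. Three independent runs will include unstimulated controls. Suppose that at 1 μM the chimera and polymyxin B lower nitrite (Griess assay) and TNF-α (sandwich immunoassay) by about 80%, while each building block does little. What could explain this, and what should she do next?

Nitrite and TNF-α both report LPS signalling through TLR4, and polymyxin B lowers them by binding lipid A. The nonapeptide lacks polymyxin's fatty acyl tail and neutralizes LPS poorly. Attaching the macrocycle could supply the extra contacts needed for tight binding. At 1 μM, the chimera is in roughly thousandfold molar excess over LPS, so there is plenty to sequester it.

Could the peptides simply be killing the macrophages? To explain an 80% fall, they would have to disable most of the cells. Polymyxin B is well tolerated at 1 μM, and both building blocks leave the response intact. Linking them could increase toxicity, but such extensive damage at this low dose is unlikely, and a viability reading on the remaining cells would readily reveal it.

The best explanation is that linking the two fragments creates an effective LPS neutralizer, comparable to polymyxin B at this dose. She should next compare their IC50 values across her concentration series, then confirm lipid A binding with a BODIPY-cadaverine displacement assay.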